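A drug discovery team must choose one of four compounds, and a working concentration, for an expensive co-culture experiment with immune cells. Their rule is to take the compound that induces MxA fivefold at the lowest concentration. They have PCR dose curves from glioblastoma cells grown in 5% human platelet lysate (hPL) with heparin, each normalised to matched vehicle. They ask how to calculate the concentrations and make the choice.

The chosen concentration depends on the baseline, so establish that first.

Let resting expression be B and let a compound at concentration c add S(c). Fold induction is 1 + S(c)/B, which reaches five when S(c) = 4B.

However, hPL can itself activate IRF3, IFN-β and MxA in glioblastoma cells. If it multiplies the baseline by k, the threshold becomes S(c) = 4kB. For an illustrative k of three, a compound must add three times as much transcript. The team would choose too high a dose or reject a potent compound whose response plateaus early.

Vehicle normalisation sets the baseline to one whatever k is. Nor can arithmetic repair the curves, since primed cells might also change S. Using 2.5% hPL does not remove the signalling. New measurements are needed.

1. Thaw in the familiar medium, then split at first passage into hPL and 10% fetal bovine serum (FBS) without heparin.
2. Allow two or three passages, treating that interval as a guess.
3. Sample unstimulated hPL, FBS, and FBS-plus-heparin cells at equal density and assay time, in three independent cultures. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA.
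4. Estimate k as 2^(−ΔΔCt) for MxA, where ΔΔCt is the hPL vehicle ΔCt minus the FBS vehicle ΔCt, and each ΔCt is target minus reference.
5. Confirm that the FBS baseline is low across passages, interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If the baseline remains high, extend adaptation or obtain lysate-naive stock.
6. Bank the cells, repeat the curves in one FBS lot, and interpolate each fivefold crossing against log concentration. Choose the lowest.

Evidence for this activation is limited, and no general value of k exists. If both baselines are equally low and responses are similar, the original curves can be used.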